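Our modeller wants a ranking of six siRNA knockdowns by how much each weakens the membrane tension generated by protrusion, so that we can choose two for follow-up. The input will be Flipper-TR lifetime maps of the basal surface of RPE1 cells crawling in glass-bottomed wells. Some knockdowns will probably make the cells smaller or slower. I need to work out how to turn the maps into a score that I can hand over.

The ranking is only as good as the score, and periphery minus centre would be a poor one. RPE1 cells on glass have a 1–2 µm rim of high lifetime even where they retract, and in micropatterned HeLa the rim survives actin arrest. A knockdown could lose its protrusion-linked gradient and still score well on the rim alone.

I want the roughly linear decline that runs about 10 µm back from protruding edges. For each knockdown and the control, I'll image every 10 min to avoid phototoxic arrest, sort edges moving faster than 0.2 µm/min into protruding and retracting, and profile both at least 10 µm inward. I'll repeat after 30 min in 1 µM latrunculin A, in cells that stay spread, to see which slopes depend on actin.

I'll fit over the same range in all conditions, omitting the outer 2 µm along with any real signal there. Without calibration, the scores remain lifetime gradients and not tensions.

The modeller will get knockdowns ranked by loss of protruding-edge slope relative to control, with retracting and arrested slopes beside each.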